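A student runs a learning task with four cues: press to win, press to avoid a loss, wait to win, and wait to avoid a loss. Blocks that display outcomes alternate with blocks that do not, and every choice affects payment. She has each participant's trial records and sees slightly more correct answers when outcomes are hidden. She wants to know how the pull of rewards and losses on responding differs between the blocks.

**1. What would be wrong with concluding that better accuracy means less Pavlovian bias?**

It may get the direction backward. Without feedback, people tend to withhold more presses to loss cues while responding to win cues much as before. Nogo-to-avoid improves and go-to-avoid worsens. These changes largely cancel in overall accuracy but add together in the bias. She should predict an increase, tentatively around two fifths.

**2. How should she test that prediction?**

She should score each participant's blocks as (go-to-win − go-to-avoid) + (nogo-to-avoid − nogo-to-win) and plot all four accuracies. Next she fits the mixed model accuracy ~ action × valence × block type × centered block number. With nogo, avoid and no-feedback coded +0.5 and their opposites −0.5, a positive action × valence × block type term indicates greater bias without feedback. She keeps its participant random slope if estimable.

**3. Would an increase prove stronger Pavlovian influence?**

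No. Feeling less control might strengthen that influence, but caution can mimic it when go-to-win is near ceiling. Since the evidence is limited, she should also check whether the increase survives trial-level logistic regression.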